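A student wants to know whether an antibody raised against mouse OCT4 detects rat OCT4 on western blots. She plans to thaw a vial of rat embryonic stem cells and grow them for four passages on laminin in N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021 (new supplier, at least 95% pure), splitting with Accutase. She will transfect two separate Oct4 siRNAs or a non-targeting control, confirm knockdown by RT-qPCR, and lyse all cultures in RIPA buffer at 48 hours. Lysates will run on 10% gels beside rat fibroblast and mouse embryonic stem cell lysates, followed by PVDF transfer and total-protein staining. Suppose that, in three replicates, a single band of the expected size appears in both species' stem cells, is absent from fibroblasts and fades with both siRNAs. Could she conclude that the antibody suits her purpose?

What else could produce a band that behaves this way? I would first consider mouse protein in the rat sample, because rat embryonic stem cells are often banked from cultures on mouse feeders. Four passages on laminin should dilute any carried-over feeders considerably, and fibroblasts do not express appreciable OCT4 anyway. They therefore offer no plausible explanation for the signal.

The medium deserves a closer look. Rat stem cells are sensitive to strong GSK3 inhibition, and 3 µM CHIR99021 can encourage some differentiation, particularly without feeders. A new supplier adds a little uncertainty about potency and impurities. Those points would matter in an experiment on self-renewal, but here their likely effect would be to reduce the amount of OCT4 available to detect. In the stated outcome the band is present, and the control and knockdown cultures share the same medium. I cannot see how the inhibitor would create a correctly sized band that responds to both siRNAs.

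Cross-reactivity is the more serious alternative. Losing OCT4 causes differentiation, so another stem cell protein could decline within 48 hours and also be absent from fibroblasts. However, that protein would have to migrate with mouse OCT4 and bind an antibody raised against it, while the closely conserved rat OCT4 went undetected. That requires an unlikely set of coincidences. Two separate siRNAs make a shared off-target effect improbable, RT-qPCR confirms that the intended transcript fell, and total-protein staining guards against uneven loading or transfer. RIPA might leave some nuclear protein unextracted, but a visible band shows that enough was recovered. A band that fades without vanishing is also what I would expect from partial knockdown.

Yes, she could conclude that the antibody detects rat OCT4 on western blots under these conditions, and I would go ahead as planned. I am confident in that reading, because size, cell-type distribution and knockdown all agree, leaving only a small risk that the band is another protein.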